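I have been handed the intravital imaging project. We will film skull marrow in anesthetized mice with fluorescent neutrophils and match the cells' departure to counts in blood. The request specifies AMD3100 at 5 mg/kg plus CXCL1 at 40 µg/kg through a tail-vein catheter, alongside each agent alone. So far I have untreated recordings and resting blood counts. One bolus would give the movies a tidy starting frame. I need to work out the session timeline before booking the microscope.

The single bolus has to go. Those doses arriving together can kill a mouse rapidly, whether or not it is wild type, and a catheter does nothing to change that. I might even blame the anesthetic. AMD3100 followed 20 minutes later by CXCL1 has been tolerated, so I will build the movie around two events.

The tubing needs thought too. Any AMD3100 left in the dead space would be pushed in with the CXCL1, so I must flush after the first dose.

How sure am I? The evidence is scant, laboratories do not all find the same thing, and I cannot put a number on the risk in our unirradiated reporters. I will check the spaced schedule in a few mice with our actual catheter and anesthetic. I have no basis for trimming the interval or swapping the order.

My timeline will be this.

1. I will settle humane endpoints with the veterinarian, including signs that I can recognize under anesthesia.
2. I will record baseline footage and take a small blood sample.
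3. I will deliver AMD3100, flush with saline, and film for 20 minutes.
4. I will deliver CXCL1, flush, and mark that frame as time zero. Control and single-agent mice will get vehicle in the unused slots.
5. I will have someone watch the mouse continuously. Any deterioration ends the session and sends us back to dose, route and timing.
6. I will take small bleeds at one, two and three hours, then report each absolute count and its ratio to that mouse's baseline, since low baselines inflate ratios.

I anticipate a roughly additive rise of 10- to 14-fold, compared with around eightfold for one agent, so combination samples get an extra twofold dilution initially. I will book the full series once the pilot mice stay stable and outcount both single-agent groups.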